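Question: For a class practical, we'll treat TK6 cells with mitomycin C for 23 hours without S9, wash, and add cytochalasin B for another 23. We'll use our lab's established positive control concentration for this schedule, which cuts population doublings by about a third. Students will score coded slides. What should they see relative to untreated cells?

Best answer: Beginners' expectations could bias the counts, but coding the slides takes care of that.

More interesting is that a treatment which slows growth gets just one day to act. That combination can disguise a delayed effect as no effect. Oestradiol can need 48 hours of exposure to show micronuclei in TK6, probably because it holds up division, and recovery is no substitute.

For that to mislead you, however, the response must still be undetectable on the shorter schedule. Yours is an established positive at this very concentration and timing, so longer exposure is unnecessary. Expect clearly more micronucleated binucleate cells on the treated slides. Wash at 23 hours, add cytochalasin B at 4.5 µg/mL, and harvest at 46 hours as planned.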